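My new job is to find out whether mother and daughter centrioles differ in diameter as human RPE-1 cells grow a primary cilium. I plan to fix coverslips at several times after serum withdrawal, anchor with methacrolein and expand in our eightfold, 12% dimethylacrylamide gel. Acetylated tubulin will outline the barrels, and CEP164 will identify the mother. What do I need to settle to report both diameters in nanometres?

The usual approach is to anchor generously and divide by the gel's expansion factor, but centrioles can lag well behind the gel. In some human cell cultures, with this gel and urea/SDS, hours of methacrolein leave them enlarged only about five times. Even twenty minutes takes about a seventh off their best diameter. I don't know that mothers and daughters would be affected equally, so I can't count on a ratio cancelling the error.

First, I'll give every coverslip eight minutes in 0.1% (v/v) methacrolein at 37 °C. The best window is 7–10 minutes, so I'll stagger the starts. Otherwise, a late coverslip could pass for a change during ciliogenesis. I'll keep this apart from gelation, since putting methacrolein in the gel mix makes tubulin staining more broken.

Next, I'll cast and measure the gels, then denature at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Urea/SDS leaves even briefly anchored centrioles around a tenth too narrow. This step needs a timer too, because six hours overshoots by a similar amount.

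After staining and expansion, I'll remeasure each gel to get its own factor. I'll pick about 20 end-on, full-length centrioles from unstarved cells, measure their distal acetylated-tubulin rings and divide by that factor. I'm looking for about 193 nm, the value from fourfold ultrastructure expansion microscopy. If I miss it, I'll examine both the denaturation and the monomer mix.

Should a longer incubation suit the schedule better, it must first give the reference diameter alongside an otherwise identical eight-minute coverslip. For this time course I'll stay with eight minutes, and compare mothers with daughters at their distal ends once the unstarved cells measure correctly.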